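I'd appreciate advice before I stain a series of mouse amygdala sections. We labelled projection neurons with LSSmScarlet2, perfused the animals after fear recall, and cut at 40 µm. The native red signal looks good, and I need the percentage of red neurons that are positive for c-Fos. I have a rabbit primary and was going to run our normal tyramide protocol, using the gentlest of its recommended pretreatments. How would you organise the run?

If that pretreatment is the usual hydrogen peroxide block, take it out. Its gentlest common form, 0.3% for 15 minutes at room temperature, can leave LSSmScarlet2 completely dark, and the red neurons are your denominator. The protein's tolerance of acid and guanidinium is no protection.

1. Try c-Fos with a far-red anti-rabbit secondary first. Wash in PBS three times for 5 minutes, give the sections an hour in 5% normal serum with 0.3% Triton X-100, and continue to the antibodies.
2. If you do need tyramide, test it on spare sections without the block, leaving the HRP conjugate off one. Well-perfused brain may show little background. Develop briefly, because it isn't known whether the reporter survives the buffer's own 0.0015–0.003% peroxide.
3. If background forces you to block, scan the red neurons beforehand and register the c-Fos images to those scans.
4. Before running the series on native fluorescence, image the same neurons before and after staining at unchanged settings, with a buffer-only section alongside. Take the after-to-before ratio of background-subtracted intensity, and make sure you can still find the dim neurons.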